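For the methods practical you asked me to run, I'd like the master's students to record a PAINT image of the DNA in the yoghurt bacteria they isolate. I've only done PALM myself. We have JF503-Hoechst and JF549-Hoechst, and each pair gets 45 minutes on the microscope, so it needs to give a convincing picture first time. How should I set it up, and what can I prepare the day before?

Use JF549-Hoechst on fixed, permeabilised cells. It works with the 561 nm laser and filters you'd use for red PALM proteins, and there is generally less autofluorescence than with JF503, which I'd keep as a backup. Unlike PALM, you need no 405 nm activation: the probe stays in the buffer, and its concentration sets the flash density.

Use cultured isolates, because milk protein and fat give heavy background. Expect Streptococcus thermophilus (M17 medium) and Lactobacillus bulgaricus (MRS, with little oxygen), grown at 37 to 42 °C. Colonies take about two days, so plate early.

The day before, fix exponentially growing cells in 2 to 4% formaldehyde for 20 to 30 minutes, wash, and attach them to poly-L-lysine-coated glass-bottomed chambers. Both species are Gram-positive, so probe entry is the main uncertainty. Try 1 mg/ml lysozyme for 5, 15 and 30 minutes, followed by 0.1% Triton X-100 for five minutes, and choose the gentlest treatment that gives good flashing. Add gold fiducials and refrigerate in PBS. Then run one sample all the way through, testing 0.2, 0.5 and 1 nM probe, and save the settings.

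PBS works for imaging, but in that trial also try 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. Both probes are brighter in it in fixed E. coli, without troublesome extra blinking. Your species may differ, so compare photons per frame on the same cells, washing three times between buffers, and keep the brighter one.

On the day, make any MEA buffer fresh, dilute fresh probe in your chosen buffer in low-binding tubes and add it 15 minutes before each slot. Start with HILO, about 1 kW/cm² and 30 ms exposures, with the focus lock on. Allow ten minutes to find cells and take a brightfield image, 20 minutes for 40,000 frames, and the rest for drift correction and rendering. A small camera region keeps fitting quick.

If flashes overlap or nucleoids glow steadily, dilute the probe. If they're sparse, add more, and if cells stay dark, switch to a well with longer lysozyme treatment. Keep your tested sample and its movie as spares. Have students show the summed movie beside their reconstruction, ideally for the rods, whose nucleoids have more room to show structure.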